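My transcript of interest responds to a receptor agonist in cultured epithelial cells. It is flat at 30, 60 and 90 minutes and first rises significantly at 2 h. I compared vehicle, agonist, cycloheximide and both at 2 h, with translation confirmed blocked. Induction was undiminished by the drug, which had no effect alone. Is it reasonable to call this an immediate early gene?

Yes. Resistance at 2 h can deceive when induction began earlier, giving an initially inhibited transcript time to recover. Yours only starts rising at 2 h, so you tested its onset, and immediate early genes can start that late. Go ahead with the standard calculation on linear expression values: 1 − (both − vehicle)/(agonist − vehicle). If inhibition is under the conventional 20%, as your description suggests, report the gene as immediate early and include the time course showing when it first rises.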